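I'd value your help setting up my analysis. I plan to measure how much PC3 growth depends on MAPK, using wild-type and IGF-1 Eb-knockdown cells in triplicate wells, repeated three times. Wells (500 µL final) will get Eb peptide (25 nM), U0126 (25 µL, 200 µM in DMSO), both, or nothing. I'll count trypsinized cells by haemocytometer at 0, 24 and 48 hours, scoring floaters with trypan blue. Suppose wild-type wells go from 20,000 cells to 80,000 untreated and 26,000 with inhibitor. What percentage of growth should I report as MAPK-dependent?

I wouldn't report any percentage as MAPK-dependent from this design. The arithmetic gives 90%, since untreated wells gain 60,000 cells and inhibited wells gain 6,000, but that is the combined effect of U0126 and its solvent.

Is there enough DMSO to matter? Putting 25 µL into a final 500 µL gives a sensible 10 µM U0126, but it also gives 5% DMSO. Cultures are usually kept at about 0.1%, and seldom above 0.5%. At 5% for 48 hours, I'd expect DMSO alone to slow PC3 growth severely and probably kill some cells. Your untreated wells get none, so all of that would be credited to MAPK inhibition, and it could account for much of the fall to 26,000. Trypan blue won't separate the two, because it can't tell you why a cell died or stopped dividing.

Adding a 5% DMSO control would reveal the damage, but there might be little growth left for U0126 to inhibit. I'd make a 10 mM stock instead and dilute it 1:1,000 through medium, giving the same 10 µM in 0.1% DMSO. Put 0.1% DMSO in all the other wells too, for both cell lines.

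Then divide the cell gain with U0126 by the gain with vehicle, subtract that from one, and multiply by 100. Do this for each of your three experiments and report the mean and spread.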